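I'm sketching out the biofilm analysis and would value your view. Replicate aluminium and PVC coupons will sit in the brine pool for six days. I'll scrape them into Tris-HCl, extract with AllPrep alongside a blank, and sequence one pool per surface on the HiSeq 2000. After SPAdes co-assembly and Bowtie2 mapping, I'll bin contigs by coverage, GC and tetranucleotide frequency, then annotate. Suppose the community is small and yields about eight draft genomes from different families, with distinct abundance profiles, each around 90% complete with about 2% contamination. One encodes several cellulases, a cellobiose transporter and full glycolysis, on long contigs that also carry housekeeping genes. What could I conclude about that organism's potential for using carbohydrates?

The main thing that could mislead you is a bin that merges two organisms and credits one with the other's enzymes. With only two pooled samples, coverage has limited resolving power, and the 2% contamination estimate counts marker genes, so it could miss a stray contig carrying only cellulases. However, merging is most likely among close relatives at similar abundance, whereas you have a few genomes from different families with distinct profiles. Your genes also sit on long contigs with housekeeping genes, whose taxonomy you can compare with the rest of the bin. Several such contigs would have to be misassigned or chimeric to overturn the finding, which is unlikely.

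Annotation is a smaller concern, since some cellulase families include enzymes that act on other glycans. One hit would be weak evidence, but several alongside a cellobiose transporter make a coherent pathway. Secretion signals and a beta-glucosidase or cellobiose phosphorylase would strengthen it.

You could reasonably conclude that this organism has the genetic potential to break down cellulose or related beta-glucans, import cellobiose and metabolise the resulting sugar through glycolysis. Showing that it does so on the coupons would take expression or activity data, and at 90% completeness, missing genes would not exclude other substrates.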